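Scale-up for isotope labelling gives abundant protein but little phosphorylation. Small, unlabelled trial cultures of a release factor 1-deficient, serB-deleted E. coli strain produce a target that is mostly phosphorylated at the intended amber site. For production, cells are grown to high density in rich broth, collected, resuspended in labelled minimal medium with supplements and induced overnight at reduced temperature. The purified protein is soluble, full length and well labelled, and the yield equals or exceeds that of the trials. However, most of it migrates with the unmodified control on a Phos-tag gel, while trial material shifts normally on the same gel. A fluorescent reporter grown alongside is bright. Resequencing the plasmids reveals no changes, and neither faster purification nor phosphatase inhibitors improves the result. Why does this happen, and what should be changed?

The likeliest cause is misreading of the amber codon, because high-density transfer into minimal medium with cool expression suits this strain poorly. Without release factor 1, near-cognate tRNAs insert residues such as Gln, Lys or Tyr whenever phosphoserine incorporation fails, giving abundant, full-length, unphosphorylated protein. The reporter is bright because fluorescence only measures readthrough.

Confirm this by intact mass and peptide MS/MS. Relative to the serine form, phosphoserine adds 80 Da, Gln or Lys 41 Da, and Tyr 76 Da. Unlabelled material makes these easier to distinguish. Serine at the site points instead to dephosphorylation in the cells.

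Then switch to low-density growth in complete medium with warm expression. How much each change contributes is uncertain and sites differ, so test in unlabelled 50 mL cultures, with the successful trial conditions as a control.

1. Drop the transfer. Dilute an overnight non-inducing starter 1:100 directly into complete medium, such as Celtone complete, and budget for the labelled version as the whole medium. It supplies the serine the strain needs, so omit free serine, which in excess inhibits SerA and therefore phosphoserine synthesis.

2. Grow at 37°C, aerate well, and induce at OD 0.6 to 0.8 with 1 mM IPTG. Compare expression at 25, 30 and 37°C, going below 37°C only if solubility requires it.

3. If misreading persists, reduce the inducer, so that demand for the charged tRNA stays within supply. A lower yield of the correct protein is a good trade.

4. If the site contains serine, shorten expression, comparing 6, 12 and 20 hours. Inhibitors added at lysis cannot reverse earlier losses.

Judge each condition by the phosphorylated fraction on Phos-tag, and repeat the best in the production flask before committing isotope. Recheck the labelled batch, expecting some unmodified protein even under good conditions.

If it remains poor, or the target needs cold expression, switch to BL21(DE3) ΔserB. The cheaper high-density method works there, because release factor 1 turns most failures into truncations that a C-terminal affinity tag excludes. Anion exchange may recover the phosphorylated fraction of the existing batch.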